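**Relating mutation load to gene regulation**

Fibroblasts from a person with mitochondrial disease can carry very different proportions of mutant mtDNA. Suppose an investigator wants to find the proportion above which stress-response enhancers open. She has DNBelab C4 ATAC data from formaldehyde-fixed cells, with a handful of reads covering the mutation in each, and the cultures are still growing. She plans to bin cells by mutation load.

A handful of reads puts many cells in the wrong bin, blurring any threshold. The remedy begins at fixation, because formaldehyde depresses mitochondrial recovery on C4, possibly through crosslinks that hamper PCR. She should harvest again and fix the washed cells in 1 mL of chilled absolute methanol, on ice for 10 minutes, before rinsing and permeabilizing them whole. Mitochondrial representation can rise roughly fourfold, with cleaner promoter signal. As this is not widely validated, she should check depth at the mutation in a small batch before estimating the threshold.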